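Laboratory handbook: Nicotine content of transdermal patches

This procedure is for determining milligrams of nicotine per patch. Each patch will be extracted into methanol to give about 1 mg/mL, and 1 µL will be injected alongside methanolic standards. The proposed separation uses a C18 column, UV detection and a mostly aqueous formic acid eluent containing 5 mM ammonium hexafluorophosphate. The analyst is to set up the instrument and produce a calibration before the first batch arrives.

Change these conditions before calibrating. At 5 mM hexafluorophosphate, 1 µL of methanolic nicotine at this strength gives deformed peaks that differ from one run to the next. This happens even when the injection is less than a thousandth of the column's void volume.

1. Prepare the aqueous component with 20 mM ammonium hexafluorophosphate. Use 5% acetonitrile, 0.1% formic acid throughout and a temperature of 25 °C. The anion retains nicotine, which acid alone barely holds, and this amount gives a good peak from 1 µL in methanol. It is a working concentration, with no claim to be the lowest or best.

2. Allow for a retention factor near 6. Extra salt lengthens retention, so raise the organic content or temperature if you need a shorter run. Do not substitute 20 mM tetrafluoroborate, which gives weak retention and fronting.

3. If the salt must stay at 5 mM, prepare both standards and samples in mobile phase, or inject 0.5 µL of the methanolic solutions. Either avoids the problem, although the smaller injection puts half as much nicotine on the column.

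4. Inject the strongest standard repeatedly, in the solvent and volume the extracts will use, and overlay the traces. Examine shapes as well as areas, because an area table does not show distortion.

5. Repeat with the same mass of nicotine dissolved in mobile phase. This reveals what the sample solvent contributes.

6. Proceed if both sets are well shaped and stable. If only the mobile phase set is, adopt that diluent, or use more salt or less volume if the extracts must remain in methanol. If neither is, the solvent is not the whole problem, though more salt or a smaller injection is still the first thing to try.

7. Keep this eluent off the mass spectrometer, which requires volatile additives.

8. Redo the overlays after any change, and calibrate once the peaks are well formed and superimpose.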